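If a drug can reach an outcome by two routes, comparing it with vehicle can't tell me which one it took. I've been reading how this catches sleep researchers. They use ivermectin to silence neurons carrying an introduced channel, but high doses keep mice awake even without a working channel. The neurons then look sleep-promoting whether or not they are. The remedy is a validated intermediate dose and controls lacking the functional channel. What strikes me is that the artefact can be just as reproducible as a real effect.

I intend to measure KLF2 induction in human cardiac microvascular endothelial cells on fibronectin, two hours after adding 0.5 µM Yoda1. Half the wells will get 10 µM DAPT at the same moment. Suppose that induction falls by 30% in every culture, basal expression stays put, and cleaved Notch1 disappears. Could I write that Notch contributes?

This is also just drug against vehicle, so consistency wouldn't separate the routes. DAPT is my ivermectin, blocking Notch is the intended silencing, and the unintended route is calcium entry, which falls by about 30% at these doses for reasons unknown. That could lower KLF2 and hand Notch a role it doesn't have. The vanished band would show only that DAPT hit its target, and steady basal expression says nothing about an evoked signal.

I could report the decrease, then, but would have to say that reduced calcium entry might explain it. Unlike the sleep researchers, I have no established safe dose to retreat to, so I need another blocker. I'll add 5 µM GI254023X, which suppresses Notch1 cleavage through ADAM10 without detectably affecting entry, and measure fura-2 responses with each inhibitor present. If both stop cleavage but only DAPT lowers KLF2, I'll suspect calcium.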